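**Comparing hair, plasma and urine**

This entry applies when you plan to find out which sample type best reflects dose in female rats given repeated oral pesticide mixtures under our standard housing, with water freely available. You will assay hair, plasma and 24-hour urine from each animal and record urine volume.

1. Start urine in ng/mL. Converting to amount scarcely helps most polar metabolites in such rats and reportedly weakens other analytes, which could handicap urine.
2. Graph volume against dose. Report both measures if it shifts, because conversion then alters the signal.
3. Otherwise, regress log concentration on log volume, with dose group as a factor. Try amount where the slope is clearly below −0.5, since log-scale scatter then falls.
4. Compare urine with hair and plasma using concentration, except for analytes where amount proves clearly better.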